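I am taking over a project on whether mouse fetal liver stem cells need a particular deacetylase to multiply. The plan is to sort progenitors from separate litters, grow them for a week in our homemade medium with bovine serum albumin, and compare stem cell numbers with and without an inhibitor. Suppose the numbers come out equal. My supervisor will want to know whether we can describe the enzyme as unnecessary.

Equal numbers would only tell me that the drug does nothing in our recipe. I know that in mouse marrow cultures, APEX1 redox inhibitors take away about half the stem cell yield in polyvinyl alcohol (PVA) medium, although albumin-containing StemSpan SFEM shows no defect even at higher doses. That masking isn't established for my enzyme, cells or medium, but one small culture can check it.

I would divide each litter's cells four ways, with vehicle and inhibitor in both our medium and albumin-free PVA medium. I would use a minimally toxic dose, replenish it at feeds, and make sure the PVA controls expand. On days 3 and 7, I would count absolute stem cells, since percentages could mislead me.

For each litter, R is the inhibitor count divided by the vehicle count. I would test log(R in PVA) − log(R in our medium) against zero, with negative values indicating stronger inhibition in PVA.

If PVA exposes a defect, I will move the project there and confirm with a second inhibitor. If neither medium does, I will tell my supervisor that expansion tolerates this inhibitor in both.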